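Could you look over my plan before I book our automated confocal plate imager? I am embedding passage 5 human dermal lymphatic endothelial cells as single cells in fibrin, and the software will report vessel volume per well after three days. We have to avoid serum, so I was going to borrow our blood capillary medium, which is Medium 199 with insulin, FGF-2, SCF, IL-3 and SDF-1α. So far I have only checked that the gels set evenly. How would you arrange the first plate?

Change the feed before you book anything. In that medium alone, expect your lymphatic cells to line up into strands that rarely hollow out and then appear to come apart. Your software could easily count those as vessels.

Keep the five factors, and supplement them with forskolin, SB239063 and tubacin at 10 µM apiece, plus IBMX at 100 µM. This combination raises cyclic AMP and inhibits p38 and HDAC6, with the aim of holding off regression while tubes assemble. Put it on as soon as the fibrin sets, and include everything again when you refeed on day two. You should have branched, open tubes by day three without adding VEGF-C or phorbol ester.

Reserve several wells for your original medium, and image both conditions from seeding so you can tell whether structures never form or form and collapse. Fix at 72 hours, label CD31, and check the software's objects in side view.

Only one group has supplied the evidence, mostly as pictures and movies, so let this plate tell you how large the benefit is.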